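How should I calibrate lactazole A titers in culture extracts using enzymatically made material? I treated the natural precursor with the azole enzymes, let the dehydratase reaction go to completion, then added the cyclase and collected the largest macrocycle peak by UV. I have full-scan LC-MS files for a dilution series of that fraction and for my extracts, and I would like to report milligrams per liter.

Most people would fit the dilution curve straight away, but your calibrant is probably Dha4-lactazole. Without cyclase present, the dehydratase converts all five free serines even after azole installation, removing one water too many. That compound's response may differ, biasing every titer.

Extract the 2+ ions at 692.20 (overdehydrated), 701.20 (native) and 710.21 (underdehydrated). If 692.20 dominates, remake the calibrant with every enzyme present initially. Combining only the last two steps gives mainly the heavy product instead. Confirm retention and MS/MS against authentic lactazole A, determine the stock concentration, and then calibrate.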